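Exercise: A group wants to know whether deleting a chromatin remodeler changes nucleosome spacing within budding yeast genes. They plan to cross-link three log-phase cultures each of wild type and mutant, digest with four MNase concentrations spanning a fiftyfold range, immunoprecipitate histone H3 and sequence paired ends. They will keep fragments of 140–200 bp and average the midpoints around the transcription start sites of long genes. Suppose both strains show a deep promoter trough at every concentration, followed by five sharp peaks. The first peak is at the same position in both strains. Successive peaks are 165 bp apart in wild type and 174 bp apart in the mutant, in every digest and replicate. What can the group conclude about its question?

The measurement is the distance between successive peaks of nucleosome midpoints, averaged over long genes. Both strains have a deep promoter trough and five sharp peaks, so both contain arrays phased well enough for that distance to be read. With the first peak fixed, an extra 9 bp per repeat puts the fifth peak 36 bp farther downstream in the mutant.

The obvious worry is MNase, which prefers certain sequences and releases nucleosomes at different rates. Unequal digestion could change peak heights and fragment lengths. However, trimming has little reason to move midpoints progressively farther with each nucleosome, and the same spacings appear across a fiftyfold enzyme range in every replicate. Digestion is therefore a poor explanation.

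Other DNA-bound proteins could protect fragments, but the H3 immunoprecipitation and size selection make them unlikely sources of five regular peaks. The 140–200 bp filter does exclude some partly unwrapped particles, yet it limits the length of each protected fragment and does not dictate the distance between neighbors. Cross-linking should also restrict sliding during preparation.

An error in start site annotation would affect both strains, and a displacement of the whole array would move the first peak too. Neither produces a growing offset. Using long genes keeps gene ends from distorting the later peaks.

Averaging does limit the scope of the claim. The profile need not describe every gene or every individual chromatin fiber, and it says little about absolute occupancy. The deletion could also act through altered transcription or another remodeler. Those points concern uniformity and mechanism, whereas the group asked whether spacing changes.

I would conclude, with high confidence, that deleting the remodeler increases average nucleosome spacing over the first five nucleosomes of these long genes by about 9 bp, from 165 to 174 bp, without moving the first nucleosome. The design answers the question without a further experiment, provided the group reports this as an effect of the deletion on the population average and does not claim direct action.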